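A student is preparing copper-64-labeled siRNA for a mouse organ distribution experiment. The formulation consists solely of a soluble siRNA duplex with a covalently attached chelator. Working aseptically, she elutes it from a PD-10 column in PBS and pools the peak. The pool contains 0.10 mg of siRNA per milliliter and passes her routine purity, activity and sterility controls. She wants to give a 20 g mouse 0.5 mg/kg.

**When does desalting call for an added step to remove aggregates?**

Electrostatic siRNA/polycation particles can form micron-scale clumps during PD-10 elution in PBS. Those preparations need 0.22 µm PVDF filtration, with dosing based on the filtrate.

**Does that mechanism operate here?**

It does not. Her duplex is a dissolved molecule with no polycation, so there are no charge-assembled particles to clump.

**What should she inject?**

She can use the measured pool concentration as usual. The volume is 0.5 mg/kg × 0.020 kg ÷ 0.10 mg/mL, which equals 0.10 mL.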